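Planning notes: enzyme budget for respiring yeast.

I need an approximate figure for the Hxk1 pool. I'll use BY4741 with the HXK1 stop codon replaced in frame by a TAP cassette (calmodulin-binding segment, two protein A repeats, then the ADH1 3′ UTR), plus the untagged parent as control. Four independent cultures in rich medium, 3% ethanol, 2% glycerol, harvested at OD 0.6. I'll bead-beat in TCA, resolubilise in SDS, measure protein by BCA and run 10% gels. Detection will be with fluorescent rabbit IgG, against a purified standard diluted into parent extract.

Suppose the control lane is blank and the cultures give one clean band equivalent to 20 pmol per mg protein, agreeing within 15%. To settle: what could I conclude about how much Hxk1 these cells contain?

Let's convert the signal first. Native Hxk1 is about 54 kDa, so 20 pmol per mg is about 1.1 μg per mg, or 0.1% of total protein. Ethanol and glycerol relieve glucose repression of HXK1, so we expect a substantial pool.

We are measuring a modified allele, though. The tag could alter turnover, and the ADH1 3′ UTR could alter message stability or translation. The blank parent lane establishes specificity but cannot test either effect. How much would that matter? We would need a severalfold shift to upset an approximate budget. We have kept the native locus and promoter, through which most carbon-source regulation of HXK1 operates, and this is a soluble enzyme with no C-terminal targeting signal to mask. A shift within roughly twofold is more likely.

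We should also consider calibration. Rabbit IgG reports the protein A repeats, so our standard must carry the same IgG-binding module and be quantified in moles. Given that, dilution into parent extract matches the loading and transfer conditions well. TCA limits proteolysis, and one clean band argues against appreciable degradation.

We can therefore budget about 20 pmol of Hxk1 subunits per mg protein, or roughly 1 μg per mg, under these conditions. Assuming roughly 3 to 5 pg protein per cell, that is around 40,000 to 60,000 copies. We should label it as measured on Hxk1-TAP and treat the 15% as culture-to-culture agreement, with absolute accuracy nearer twofold. That is a reasonable working estimate of the native pool.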